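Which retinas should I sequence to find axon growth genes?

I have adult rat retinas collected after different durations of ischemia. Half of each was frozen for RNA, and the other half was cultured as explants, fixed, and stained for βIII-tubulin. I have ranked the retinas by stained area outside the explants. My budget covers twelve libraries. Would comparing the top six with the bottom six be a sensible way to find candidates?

That ranking could hand you glial activation genes labeled as axon growth genes. Ischemia increases the migration of Müller cells and astrocytes, and because some express βIII-tubulin, your top retinas may simply have released the most glia. Before ordering libraries, restain the explants for the glial marker GFAP. On coded images, draw a ring 200 µm from each edge and count only the fine, continuous, tubulin-positive fibers that cross it and are themselves GFAP-negative. Rank the retinas by mean crossings per explant, and pick your twelve from that ranking.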